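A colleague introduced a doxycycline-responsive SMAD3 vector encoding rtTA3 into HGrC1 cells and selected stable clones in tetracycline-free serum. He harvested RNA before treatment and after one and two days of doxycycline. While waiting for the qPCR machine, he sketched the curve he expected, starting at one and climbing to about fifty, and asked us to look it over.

The sketch overlooks the host. HGrC1 still makes tTA from its Tet-Off immortalization, so his promoter should be active before treatment, even in that serum. Doxycycline substitutes rtTA3 for tTA, making a high, roughly level curve more likely. That shape is inferred, so he should calculate 2^(untreated ΔCt − treated ΔCt), with ΔCt being transgene Ct minus reference Ct. He should also read baseline ΔCt before scaling anything to one. If transcript is already plentiful, he needs identically selected fluorescent-protein-only clones as his negative controls.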